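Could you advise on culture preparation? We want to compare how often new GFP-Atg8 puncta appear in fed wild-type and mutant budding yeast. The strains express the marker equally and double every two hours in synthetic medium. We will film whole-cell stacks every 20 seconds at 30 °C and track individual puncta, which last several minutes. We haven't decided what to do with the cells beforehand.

Seeking a rate in growing cells raises the question of whether the evidence fades as it collects. The enzyme reporter Pho8Δ60 has this weakness: its activated form builds up over hours, and division probably dilutes it enough to conceal an active mutant.

For that to happen, the readout must be a stored product. You are recording each appearance as it occurs, with frames much closer together than a punctum's lifetime. Later division cannot subtract an event from your tally.

Ordinary growing cultures will do. Keep at least three per strain in log phase, mount the cells in fresh medium, and use the same gentle illumination and detection threshold throughout. Count each track once, and report new puncta per cell per minute.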